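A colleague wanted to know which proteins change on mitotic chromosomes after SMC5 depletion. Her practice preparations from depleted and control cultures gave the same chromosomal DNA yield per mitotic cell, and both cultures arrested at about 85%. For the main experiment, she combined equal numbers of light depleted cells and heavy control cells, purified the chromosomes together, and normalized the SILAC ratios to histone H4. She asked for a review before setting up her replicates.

Her design is sound. The thing to check whenever a chromosome structural protein is removed is whether the chromosomes still survive lysis and gradients. Condensin loss, for example, appears to weaken them, so that mixing cells at the start can leave the mutant underrepresented by about half. Histone normalization may not repair that. Such a case calls for separate isolations, mixing by equal DNA mass, and H4 normalization only at the end.

Her practice preparations settle the question, because both cultures delivered the same amount of DNA per mitotic cell. With comparable recovery and matching mitotic indices, equal cell numbers supply equal amounts of chromosome. Mixing early is then an advantage, since both labels experience the same handling losses. Purifying them apart would only add variation.

She should run the replicates the same way, combining equal cell numbers and purifying them together. After the routine check that core histones lie near one, she can report log2(R_protein/R_H4), where R is light/heavy, and follow up the changes that recur.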